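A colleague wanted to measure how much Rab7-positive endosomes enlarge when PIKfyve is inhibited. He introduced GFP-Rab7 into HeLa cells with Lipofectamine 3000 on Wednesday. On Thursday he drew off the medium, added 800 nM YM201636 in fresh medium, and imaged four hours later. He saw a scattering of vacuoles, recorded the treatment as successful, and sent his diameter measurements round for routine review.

These measurements may understate the effect of 800 nM. His single medium replacement left transfection reagent in the dish, where it can make YM201636 precipitate. Scattered vacuoles would be possible even with most of the drug lost, because 100 nM has mild effects over the same period.

He should rerun the experiment, giving treated and control dishes three or more washes in warm complete medium before adding drug or vehicle. He should also compare treated mock-transfected and untransfected cells. If the mock cells vacuolate less, or crystals appear, he should increase the washing before increasing the dose.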